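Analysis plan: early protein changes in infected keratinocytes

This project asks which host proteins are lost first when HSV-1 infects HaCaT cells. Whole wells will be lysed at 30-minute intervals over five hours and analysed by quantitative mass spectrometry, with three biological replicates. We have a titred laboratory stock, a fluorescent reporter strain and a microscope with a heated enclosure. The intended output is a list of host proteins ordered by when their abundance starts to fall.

Cells that receive HSV-1 at the same moment can start viral gene expression hours apart, and much of that variation seems to develop after the genome reaches the nucleus. A lysate thus pools several stages, making successive protein losses overlap. Since stricter control of entry is unlikely to separate them, our design relies chiefly on incubation at 39°C, supported by a higher dose.

**Infection.** We will use a multiplicity of 20. The infected fraction, 1 − exp(−MOI), already exceeds 99% at 5, but the extra virus shortens the lag between the first and the median cell. Virus will bind for one hour at 4°C with rocking every 15 minutes, followed by one cold PBS wash.

**Temperature.** Time zero will be a rapid shift to 39°C, which compresses onset relative to 37°C with little change in its midpoint. Imaging chambers will receive one volume of ice-cold medium, to guard against overheating, and then immediately four volumes at 42°C. For harvest plates, we will verify the resulting temperature in a dummy well. Cultures will remain at 39°C until lysis, since cooling delays onset and makes runs inconsistent. We will omit serum starvation, which is not expected to help.

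**Validation.** These conditions rest largely on Vero cells and a heat-responsive CMV reporter, so their value in keratinocytes needs checking. We will image a few hundred nuclei per well every ten minutes at 37°C and 39°C. Onset will be where a quadratic fitted to each early trace meets baseline. Across replicate wells, we will compare interquartile ranges and the more outlier-sensitive first-to-median intervals, then confirm any benefit with a native viral gene.

**Interpretation.** Each lysate will be compared with a time-matched 39°C mock to account for the host heat response. We will not assume improved synchrony during late infection. Any follow-up requiring normal temperature will use 37°C and accept coarser timing.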